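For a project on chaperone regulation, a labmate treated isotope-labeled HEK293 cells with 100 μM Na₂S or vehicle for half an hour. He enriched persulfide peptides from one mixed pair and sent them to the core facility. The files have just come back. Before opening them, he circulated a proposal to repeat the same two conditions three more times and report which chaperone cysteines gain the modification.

The proposal lacks a positive control, and further repeats will not supply one. In these cells, a short dose of sulfide salt may increase next to no sites, whereas polysulfide or hours of GYY4137 can increase the majority. If his ratios are flat, he will not know whether to blame the treatment or the measurement.

A flat outcome is not certain. Site-level knowledge covers few conditions in one line, and results vary by lab. Exposures of 1 to 24 hours can plainly raise total persulfidation in other cell types, and the source of that difference has not been tested. He should settle the matter for his own system as follows.

1. He should pilot Na₂S beside Na₂S₄ (200 μM, 30 minutes), pairing each with vehicle.
2. He should quench in trichloroacetic acid, apply iodoacetyl-biotin under denaturing conditions, mix each pair, and digest, keeping an input aliquot. Streptavidin capture, TCEP elution, and iodoacetamide alkylation follow in that order.
3. He should exclude eluted peptides with no cysteine, then divide the ratios by the median of the input's non-cysteine ratios. Software that centers the eluate would remove the very shift he seeks.
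4. He should count doubly labeled peptides left on the beads to gauge disulfide-linked false positives. Roughly 1-2% is normal.
5. If both donors appear inactive, he should check reagents, enrichment, and normalization. If Na₂S₄ alone responds, he can conclude that his pulse gave no detectable induction and test total persulfidation in matching dishes. Low-abundance sites could still escape notice.
6. For a map of susceptible chaperone cysteines, he should continue with Na₂S₄. If sulfide is the real question, he needs a dose and time series in cells, with the control retained.
7. The final experiment should have four replicates with label swaps. Hits need quantification in three, at least a 1.3-fold gain, and p ≤ 0.05 from a one-sample t-test on log ratios. Isolated hits remain doubtful unless they pass multiple-testing correction.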